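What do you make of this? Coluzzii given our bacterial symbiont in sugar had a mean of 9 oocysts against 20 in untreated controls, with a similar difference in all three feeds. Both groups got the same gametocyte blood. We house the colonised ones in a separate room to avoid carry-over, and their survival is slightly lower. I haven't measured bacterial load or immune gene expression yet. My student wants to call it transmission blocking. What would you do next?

It's a promising reduction of about 55%, but I wouldn't yet attribute it to the symbiont, because treatment and room are completely confounded. Parasite development is sensitive to temperature, and a warmer or less stable room could lower both oocyst counts and survival. Check lighting too. Darkness around the feed can raise oocyst counts in coluzzii even with similar meal sizes, so a darker control room could mimic blocking. Three feeds would simply repeat either bias.

Next I'd split one mosquito batch and put treated and untreated cups in both rooms, using secondary containment, separate sugar and tools, and handling controls first. Use at least two cups per combination, aim for 30 guts per cup counted blind, and repeat over three feeds. Give every cup the same lighting, for example dark for three hours beforehand, under foil while feeding, and in identical opaque boxes for about 18 hours afterwards. Put loggers beside the cups, inside any boxes, and check controls for carry-over. If the difference holds within each room, it's the treatment. If it follows the room or vanishes once conditions match, suspect housing. If colonised mosquitoes can't leave their room, just put untreated cups in both, or use matched incubators and swap them between feeds.

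Should the effect hold, check whether treated females simply feed less or are unwell. Record feeding rate and daily deaths, compare blood meal size in a few, and remove unfed females. Give controls the same sugar and vehicle, and add a heat-killed arm to see whether live bacteria are needed.

Measure bacterial load in that same experiment, by strain-specific qPCR or selective plating, at feeding and about 24 hours later. Freeze midguts for RNA at those times too, but leave the immune assays until you know the effect is real. Analyse individual counts with a negative binomial mixed model allowing for feed and cup.

As for your student, "transmission blocking" goes too far. At a mean of nine oocysts most mosquitoes are probably still infected, and a few oocysts can make one infectious. Look at prevalence in your existing data now, then test at lower, more natural intensities and check salivary gland sporozoites around day 14 to 16. For now, I'd write "lower oocyst intensity in symbiont-treated mosquitoes, housed separately".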